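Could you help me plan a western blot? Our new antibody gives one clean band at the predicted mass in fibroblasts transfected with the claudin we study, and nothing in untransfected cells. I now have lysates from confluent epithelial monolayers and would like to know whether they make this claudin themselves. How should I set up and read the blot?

Leave the expected position open, because your transfected control cannot establish where the native protein runs. Many claudins run as monomers, but some assemblies survive SDS. Endogenous claudin-23, for example, can appear near 130 kDa although its monomer runs at 32 kDa.

Resolve and transfer roughly 15 to 250 kDa, probe the uncut membrane, and image whole lanes. Run your epithelial cells with a non-silencing control beside two independent knockdowns, at matched confluence. Accept the bands that fall with both knockdowns, whatever their size. Bands that persist despite effective depletion are probably nonspecific.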